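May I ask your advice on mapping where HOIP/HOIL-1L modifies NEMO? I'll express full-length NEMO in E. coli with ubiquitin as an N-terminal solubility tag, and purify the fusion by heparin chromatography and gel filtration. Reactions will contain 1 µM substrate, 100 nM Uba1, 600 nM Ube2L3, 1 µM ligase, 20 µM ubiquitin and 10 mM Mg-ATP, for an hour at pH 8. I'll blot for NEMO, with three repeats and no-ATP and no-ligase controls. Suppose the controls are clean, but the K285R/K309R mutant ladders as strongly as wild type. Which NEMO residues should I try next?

Let's draw the substrate from left to right: ubiquitin, then NEMO. Nothing in the purification removes the tag, and E. coli generally leaves such fusions intact. Every NEMO therefore carries a folded ubiquitin with a free Met1 amino group, which is exactly the acceptor HOIP uses to build linear chains.

Now we compare rates. Putting the first ubiquitin on a NEMO lysine is slow, while extending an existing ubiquitin is HOIP's preferred reaction. Our fusion bypasses the slow step, and K285R/K309R leaves that shortcut untouched. Both controls would be clean, because tag extension also needs ATP and ligase.

Could free ubiquitin outcompete the tag? We have 20 µM against 1 µM, so the tag initially makes up roughly 5% of acceptors. But if most of the free pool is consumed, even that share gives around one addition per fusion, enough for a clear ladder. Recruitment of NEMO by HOIP would increase it. With 1 µM ligase, using the whole pool takes only about 20 turnovers in an hour, and ATP is in 500-fold excess over ubiquitin. Both reactions could thus approach the same endpoint, hiding any small lysine contribution.

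We might also consider other lysines, or ester linkages to serine and threonine made by HOIL-1L. These are possible, but would have to rival direct Met1 extension to explain the ladder, which is unlikely.

So we shouldn't mutate more residues yet. The ladder is most likely growing on the tag, and K285 and K309 remain good candidates. We can test this with OTULIN, which should collapse tag-linked chains to the starting fusion, whereas chains on NEMO would leave an extra ubiquitin of about 8.5 kDa per site. Then we remove the tag with USP2 or Yuh1, purify away the protease, and compare wild type and the double mutant over a time course. If modification persists, mass spectrometry should choose the next residues.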